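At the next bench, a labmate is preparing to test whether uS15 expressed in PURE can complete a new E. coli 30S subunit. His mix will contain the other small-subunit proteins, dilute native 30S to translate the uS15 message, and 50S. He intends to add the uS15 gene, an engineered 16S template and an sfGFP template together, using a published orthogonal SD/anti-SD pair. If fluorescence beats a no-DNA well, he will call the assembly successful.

That criterion cannot distinguish new subunits from native ones reading the reporter. Such leak differs from lab to lab, spanning undetectable levels to about a tenth of normal expression, and a no-DNA well reveals none of it.

He should first run triplicates of his reporter, a normal-SD version and a no-30S blank, with native subunits at the intended concentration and no engineered rRNA. A background reading lets him keep the pair, provided matched subunits give signal.

If it leaks, he can complement both the standard strong SD and the engineered anti-SD, adding 0.5 µM bS1 to support the signal. For reconstituted E. coli 30S making sfGFP in PUREfrex 2.0, that leaves roughly a quarter of the leak. The benefit against native subunits is unsettled, so he should rerun those wells.

With a quiet reporter in hand, he should express uS15 from 4 nM normal-SD template for 2 h before starting rRNA transcription. He should then record for 4 h at 37 °C and judge success by the gain over a reaction lacking the uS15 template.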